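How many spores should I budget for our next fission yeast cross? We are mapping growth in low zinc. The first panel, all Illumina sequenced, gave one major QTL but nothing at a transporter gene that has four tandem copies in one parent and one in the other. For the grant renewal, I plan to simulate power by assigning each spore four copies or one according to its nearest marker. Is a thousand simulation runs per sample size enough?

Your transporter sits in a tandem array, which can change size while nearby markers stay put. Your simulation assumes faithful inheritance, so it may badly overstate power.

First count copies in every phenotyped segregant as deduplicated repeat depth divided by single-copy flanking depth. Regress growth on copies within each major-QTL genotype, since your existing panel may already reveal an effect.

Then calculate f, the difference in mean copies between haplotype classes divided by the parental difference of three. Assuming linear dosage, a marker test needs roughly 1/f² times your simulated sample size.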